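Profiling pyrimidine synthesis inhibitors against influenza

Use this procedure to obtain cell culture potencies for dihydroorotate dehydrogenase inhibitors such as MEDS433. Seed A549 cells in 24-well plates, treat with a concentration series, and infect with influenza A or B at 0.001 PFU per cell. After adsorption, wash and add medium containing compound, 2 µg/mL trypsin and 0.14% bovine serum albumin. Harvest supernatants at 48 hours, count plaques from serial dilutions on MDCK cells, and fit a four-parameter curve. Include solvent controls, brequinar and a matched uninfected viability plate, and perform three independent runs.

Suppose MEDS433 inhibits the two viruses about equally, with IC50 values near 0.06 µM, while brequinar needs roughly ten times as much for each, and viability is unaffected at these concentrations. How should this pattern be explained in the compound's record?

I'll start with what separates a treated supernatant from its solvent control, apart from the amount of virus. It contains compound, which travels onto the MDCK cells and could suppress plaques there, and that error would not cancel. But near the IC50, even a hundredfold dilution leaves only 0.6 nM MEDS433, and the overlay dilutes it further. Carryover would need to act far below the measured potency, so I can set it aside.

Could the effect be peculiar to measuring supernatant yield? That would require the compound to inactivate particles or hold them on cells while leaving replication intact. Two different DHODH inhibitors doing so is much less plausible than their restricting the nucleotides needed for viral RNA synthesis. Infectious yield is a direct measure of productive infection, and the unaffected viability argues against simple cell loss. A single-cycle assay might shift the IC50, because inhibition compounds over several rounds here, but I wouldn't expect the activity to vanish.

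I also wonder whether the medium treats both compounds equally. Albumin at 0.14% is roughly 20 µM, enough to bind either, and their free fractions need not match. That, along with uptake, could contribute to the tenfold ratio. It leaves the cell culture comparison valid, although I can't read the ratio as a difference in enzyme affinity.

I would record that MEDS433 inhibits influenza A and B replication in A549 cells with IC50 values near 0.06 µM, about ten times more potently than brequinar under these conditions, without detectable toxicity at those concentrations. The likeliest explanation is inhibition of host DHODH, which depletes pyrimidines that both viruses need and accounts for their similar sensitivity. Reversal by uridine or orotate, but not dihydroorotate, would confirm that mechanism.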